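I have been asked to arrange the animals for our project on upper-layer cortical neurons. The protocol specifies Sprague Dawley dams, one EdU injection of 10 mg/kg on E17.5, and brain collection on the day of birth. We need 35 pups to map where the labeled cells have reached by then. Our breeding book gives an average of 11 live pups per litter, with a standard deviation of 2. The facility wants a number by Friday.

Breeding records predict the yield of treated dams only if the treatment leaves litter size alone. With EdU, that becomes doubtful above roughly 25 mg/kg, where a single injection can mean fewer rat pups at term. Had I inherited such a dose, I would lower it before requesting extra females.

Ours is 10 mg/kg, which has little effect on litters and remains easy to detect by click chemistry. I can therefore take the book's mean of 11 at face value and leave the protocol alone.

That leaves only normal scatter to cover. For about 95% assurance, I need n dams such that 11 × n − 1.645 × 2 × √n is at least 35. With three, I get about 27. With four, I get about 37, which is enough.

I will ask for four confirmed pregnant dams. As usual, I will log the live births and look over the first sections for labeling, but I see no reason to pad the request for drug-related losses.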